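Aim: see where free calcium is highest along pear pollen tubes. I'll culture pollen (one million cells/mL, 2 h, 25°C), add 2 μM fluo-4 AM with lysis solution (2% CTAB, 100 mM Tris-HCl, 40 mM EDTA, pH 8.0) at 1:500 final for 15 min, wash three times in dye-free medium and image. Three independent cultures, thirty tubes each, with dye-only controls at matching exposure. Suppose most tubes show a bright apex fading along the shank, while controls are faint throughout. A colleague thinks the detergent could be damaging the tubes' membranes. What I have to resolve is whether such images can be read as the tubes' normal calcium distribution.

At 1:500, the lysis solution contributes 0.004% CTAB, about 0.11 mM, along with 0.2 mM Tris and 0.08 mM EDTA. CTAB can perturb membranes at this level, which is presumably how it helps loading, so damage is a fair concern. Lasting leakage, however, would flood the cytoplasm with calcium or let the cleaved dye escape, giving broadly bright, empty or burst tubes. Leakage confined to the apex could mimic a gradient, but it would have to persist through three washes in most tubes without draining their dye. That is less likely than the normal apical influx, whose gradient readily collapses on injury.

EDTA could lower external calcium, and Tris could raise the pH. Yet EDTA can bind at most 0.08 mM calcium, against roughly 0.5 mM or more in typical germination media, and so little Tris would barely shift a buffered medium. Both are washed out before imaging.

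Fluo-4 brightness also depends on how much dye-containing cytoplasm is in view. Vacuoles can dim the distant shank, but just behind the apex the tube is similarly wide and rich in cytoplasm, so volume is a poor explanation for the fading there. The faint controls exclude appreciable autofluorescence and show that the additive aids loading, although they do not themselves test membrane health.

The images can reasonably be read as the normal qualitative distribution, with free calcium highest at the apex and declining along the shank. They do not give absolute concentrations. Recording continued elongation after washing would answer the colleague's concern directly.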